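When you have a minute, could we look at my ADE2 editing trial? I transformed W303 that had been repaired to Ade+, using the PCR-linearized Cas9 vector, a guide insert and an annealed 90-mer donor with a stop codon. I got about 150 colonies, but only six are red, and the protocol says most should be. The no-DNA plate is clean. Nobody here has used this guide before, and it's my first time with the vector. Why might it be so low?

My best bet is that most colonies carry Cas9 vector without the guide. Sequence the guide region and ADE2 from six white colonies to separate these possibilities.

1. A missing guide means template carryover or vector reclosure. Use 1 ng of template, treat with DpnI, gel-purify and include a vector-only control. If reclosure persists, the long PCR product may have incomplete overlaps, invisible on gels. Re-amplify it, diluted, with 20-mers matching its outermost bases. If it fails while an intact control amplifies, remake it with another polymerase, such as PrimeSTAR GXL.
2. A correct guide with unchanged ADE2 suggests poor cutting. Check the target and PAM against your strain, or switch to a published ADE2 guide.
3. Partial donor incorporation suggests the stop is too far from the cut. Keep it within about 10 bp, destroy the PAM and use at least 100 pmol.

First, though, refrigerate the plates for two days and recount, since red develops slowly. Use low adenine (about 10 mg/L) next time, as excess masks the colour.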